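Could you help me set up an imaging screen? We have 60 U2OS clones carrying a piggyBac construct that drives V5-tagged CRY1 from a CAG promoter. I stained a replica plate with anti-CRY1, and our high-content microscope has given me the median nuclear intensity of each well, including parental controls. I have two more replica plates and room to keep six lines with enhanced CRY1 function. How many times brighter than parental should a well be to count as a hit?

Don't set a brightness cutoff, even for the first pass. Your stain adds endogenous and tagged CRY1 together, and a working clone can be dimmer than parental despite abundant transgene mRNA. By inhibiting CLOCK-BMAL1, CRY1 turns down its own gene and the PER proteins that shield it from degradation.

1. Stain a spare plate for V5 and advance everything above background, however dim.
2. Confirm full-length protein on a V5 blot. Probe equal loads with anti-CRY1 as well, since the microscope cannot separate the two forms. A fading endogenous band is encouraging.
3. Measure DBP mRNA in every confirmed clone against parental cells, using 2^(−ΔΔCt) and a nonglycolytic reference such as TBP.
4. Choose your six by reproducible DBP repression beyond the scatter of control replicates, favoring those with less PER1 and PER2 and more BMAL1.

For dim clones, check total CRY1 mRNA for silencing and make sure V5 does not obscure the anti-CRY1 epitope. Evidence for reduced total protein is limited, so bright wells remain eligible too. Plotting intensity against DBP will show how your own clones behave.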